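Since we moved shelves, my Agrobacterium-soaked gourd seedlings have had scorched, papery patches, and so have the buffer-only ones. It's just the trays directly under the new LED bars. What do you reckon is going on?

It's most likely light scorch from the new bars, possibly with some heat on top. The buffer-only seedlings have it too and the damage follows the lamps, so Agrobacterium isn't the cause. LED bars can be very intense at close range while feeling quite cool.

Dim them or increase the distance today, aiming for about 100 to 150 µmol per square metre per second at leaf height while the seedlings recover, then 200 to 250 once they're growing well. Without a PAR meter, try half power or twice the distance, or just go back to the old shelf. Check that the new timer is giving them a proper night, too.

The next possibility is heat and drying, especially if the trays have lids or sit above another fixture. Leave a thermometer at leaf height, shaded from the beam, for a few hours and compare it with an unaffected shelf. If it's above about 30°C, or the compost dries noticeably faster, vent the lids, add gentle airflow and water from below. Light damage tends to bleach the exposed upper surfaces and spare areas shaded by another leaf, whereas drying usually starts with wilting and crisp margins.

To confirm it, put a few undamaged seedlings under dimmed bars and a few at the present setting, then compare them after three to five days. The papery patches won't recover, so judge by new growth. If fresh damage appears even in gentle light at normal temperature, check for droplets or feed splashes drying on the leaves and remake the buffer.

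For the next batch, give the soaked seedlings a day or two in dim light and bring them up gradually over several days. Keep the current plants if their growing points are green, but leave badly scorched ones out of any measurements. If you're using a PDS control, take care with scoring: silenced tissue is white but supple, and it burns particularly easily.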